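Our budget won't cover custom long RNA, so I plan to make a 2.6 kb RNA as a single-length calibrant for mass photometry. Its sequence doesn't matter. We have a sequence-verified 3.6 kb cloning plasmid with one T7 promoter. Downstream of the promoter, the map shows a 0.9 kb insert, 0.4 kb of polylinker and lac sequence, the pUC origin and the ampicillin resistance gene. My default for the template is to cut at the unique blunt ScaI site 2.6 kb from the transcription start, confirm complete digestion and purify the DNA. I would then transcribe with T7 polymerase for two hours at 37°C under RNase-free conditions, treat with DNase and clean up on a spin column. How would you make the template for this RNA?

A single-length calibrant requires nearly every polymerase to reach the same end. Complete ScaI digestion prevents transcription around the circle, and a blunt end avoids the spurious initiation associated with 3′ overhangs. At roughly 100 to 200 nucleotides per second, T7 polymerase covers 2.6 kb in under half a minute. Yield is also ample, since mass photometry needs only nanograms.

The remaining question is what the polymerase must cross. The insert and lac region account for 1.3 kb, so the transcript then traverses the whole origin before reaching ScaI. That origin encodes RNA I, whose terminator is a hairpin followed by a run of uridines. In the usual pUC arrangement, transcription from the lac side meets it in the functional direction, and T7 polymerase can stop at such structures. The sequence therefore matters to synthesis even though it is irrelevant to the application.

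Termination there would give an RNA of roughly 1.8 kb, or 0.6 MDa, alongside the intended 0.85 MDa product. Its efficiency here is unknown, but even 20 percent would give one short molecule for every four full-length ones. Neither DNase nor a spin column would remove it. The peaks might be resolved, but the preparation would no longer be a single-length standard.

Cutting before the origin yields only about 1.3 kb. Amplifying 2.6 kb from the other side of the plasmid would include the existing T7 promoter and create a second start site. A different source is simpler and costs only two primers and a PCR.

The template should therefore be a high-fidelity PCR product from an uninterrupted coding region, such as intact E. coli lacZ, with a T7 promoter on the forward primer and a transcribed length of 2.6 kb. Choose a stretch free of hairpins followed by T runs and of the T7 pause motif ATCTGTT. Purify the amplicon, transcribe as planned, and confirm a single RNA band on a denaturing gel before calibrating.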